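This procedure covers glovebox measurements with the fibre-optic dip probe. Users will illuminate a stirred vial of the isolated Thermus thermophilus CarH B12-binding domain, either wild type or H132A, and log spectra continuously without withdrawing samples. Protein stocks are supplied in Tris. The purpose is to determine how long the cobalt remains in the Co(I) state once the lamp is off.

1. Replace the stock buffer completely with phosphate while the protein is still protected from light. Both constructs pass from Co(I) to Co(II) faster in Tris, in which wild type is fully converted after an hour or so at room temperature. Measuring the stock directly understates the attainable lifetime, however smooth the trace.

2. Begin with 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Phosphate is known to give slower decay, although these particular amounts are only a suggestion.

3. Rinse the probe and vial with that buffer to avoid carrying Tris over from earlier work.

4. Deoxygenate the sample and keep it inside the box, because oxygen removes Co(I) whichever buffer is present.

5. Illuminate, then log 388 nm for Co(I) and 475 nm for Co(II). Expect gradual conversion, as phosphate does not stop it.

6. Enter buffer, concentration, pH and temperature beside each half-life. A mismatch in buffer can be mistaken for a protein difference or a poor box atmosphere, so compare constructs only within the same phosphate formulation.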